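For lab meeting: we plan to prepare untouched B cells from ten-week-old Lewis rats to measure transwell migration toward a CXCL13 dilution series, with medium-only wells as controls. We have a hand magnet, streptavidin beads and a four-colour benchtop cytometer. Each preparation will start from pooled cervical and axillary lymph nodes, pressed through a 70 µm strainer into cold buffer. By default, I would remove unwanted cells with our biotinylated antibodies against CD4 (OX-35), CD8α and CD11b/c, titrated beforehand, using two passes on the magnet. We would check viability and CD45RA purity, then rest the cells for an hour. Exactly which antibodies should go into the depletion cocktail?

The cocktail works if nearly every non-B cell in these nodes carries one of its three targets and the B cells carry none. Most of the unwanted cells will be conventional T cells, which CD4 and CD8α cover. CD11b/c covers macrophages, granulocytes and most dendritic cells, and rat monocytes and plasmacytoid dendritic cells also express CD4.

The weakest point is the lack of a pan-T or NK antibody. Cells lacking both coreceptors would survive depletion and be enriched several-fold, and if they were especially motile they could be overrepresented in the lower wells. In a mouse I would worry about NK and γδ T cells here. In rats, however, most NK cells and most peripheral γδ T cells express CD8α, so they are already targeted. The remaining double-negative cells should be a small population in the nodes of healthy young adults. The T cells best equipped to follow CXCL13, follicular helpers, express CD4 and will be removed. Medium-only wells account for background motility, and the planned CD45RA stain, which marks B cells in the rat, would reveal any substantial contamination.

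Could I be removing B cells that I want? CD11b occurs on some B-1 cells, but those mainly live in body cavities, whereas these nodes contain overwhelmingly follicular B cells. Red cells would matter in spleen, but cleanly dissected nodes contain few. The heavy T-cell load could exhaust the reagents, but prior titration and two magnet passes address that. None of the antibodies engages the B-cell receptor or CXCR5, and the hour's rest allows recovery from cold handling.

I see little risk of contamination large enough to distort the migration curve, and no reason to add antibodies. I will use biotinylated anti-CD4 (OX-35), anti-CD8α and anti-CD11b/c, and proceed as planned.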